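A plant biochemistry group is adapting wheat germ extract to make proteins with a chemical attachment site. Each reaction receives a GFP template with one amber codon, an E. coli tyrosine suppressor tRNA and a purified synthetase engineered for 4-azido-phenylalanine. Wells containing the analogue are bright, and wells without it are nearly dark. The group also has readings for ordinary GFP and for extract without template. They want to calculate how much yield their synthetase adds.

A ribosome uses a charged tRNA regardless of which enzyme charged it. Fluorescence can therefore arise through the added synthetase or through any extract enzyme that loads the analogue. Withholding the analogue closes both routes, so that comparison cannot separate them. Withholding only the synthetase closes just one, which makes it the control you need.

Subtract the template-free reading throughout. Call the complete reaction C, the synthetase-free reaction H and ordinary GFP R. Total suppression is C/R, and the extract achieves H/R unaided. The gain from adding enzyme follows:

C/R − H/R = (C − H)/R.

An inactive preparation gives C ≈ H however bright the wells are, so credit the enzyme only for a reproducibly positive gain. Because the routes share tRNA and ribosomes, this gain is neither a catalytic rate nor the share of product your enzyme charged.

Tobacco BY-2 lysate supports suppression with this analogue and tRNA alone, apparently through host synthetases. That evidence is limited and may not extend to wheat, so measure H in your own extract.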